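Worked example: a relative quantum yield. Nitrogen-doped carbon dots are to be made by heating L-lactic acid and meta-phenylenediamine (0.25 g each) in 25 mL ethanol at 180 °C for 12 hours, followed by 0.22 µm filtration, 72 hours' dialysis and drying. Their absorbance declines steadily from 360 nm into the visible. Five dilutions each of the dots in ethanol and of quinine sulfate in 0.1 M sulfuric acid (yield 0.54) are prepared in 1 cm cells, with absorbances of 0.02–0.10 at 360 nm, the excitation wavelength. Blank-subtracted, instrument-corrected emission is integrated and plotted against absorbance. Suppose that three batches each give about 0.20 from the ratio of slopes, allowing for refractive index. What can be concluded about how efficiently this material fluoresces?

If 0.20 proved wrong despite straight plots and agreeing batches, I would look for a bias shared by every preparation. Self-absorption is one candidate, since the dots' visible tail can overlap their emission. At an absorbance of 0.10, excitation at the cell centre falls by about 11%, but the standard suffers likewise, so this largely cancels. Reabsorption cancels less well, but absorbance is lower at the emission wavelengths, giving a rough error of a few percent of the value. That might shift 0.20 to 0.21.

The controls also cannot tell me what is emitting. Phenylenediamine reactions can produce small fluorescent molecules, which would recur in each batch. Three days of dialysis should remove most freely diffusing ones, although bound fluorophores may remain. That limits claims about a luminescent carbon core, but the measurement still counts photons emitted per photon absorbed by the purified material.

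I would conclude that the material has a quantum yield of about 20% in ethanol at 360 nm excitation, reproducible across batches, with a rough uncertainty of 0.02 to 0.03. It is moderately efficient, at a little over a third of quinine sulfate's yield. Other excitation wavelengths, solvents or the dry solid would need their own measurements.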